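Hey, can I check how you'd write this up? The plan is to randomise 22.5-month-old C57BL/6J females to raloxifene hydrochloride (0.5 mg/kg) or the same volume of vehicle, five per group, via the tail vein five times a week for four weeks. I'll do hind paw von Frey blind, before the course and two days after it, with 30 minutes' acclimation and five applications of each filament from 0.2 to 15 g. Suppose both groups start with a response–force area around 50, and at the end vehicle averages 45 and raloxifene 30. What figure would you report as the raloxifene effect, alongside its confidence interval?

Von Frey testing records paw withdrawal, so a smaller response–force area means fewer responses across the forces applied. Without any drug effect, the treated mice should follow the vehicle group from 50 to about 45. That fall covers habituation, ageing and the shared stress of twenty tail-vein injections, and it should not be credited to raloxifene.

Reduced movement could mimic reduced sensitivity. However, it would need to remove a third of the response two days after the last dose, and marked sedation or weakness is unlikely with this drug at 0.5 mg/kg.

The stiffest filaments can also lift a mouse's paw passively, and they weigh heavily in an area calculated over linear force. With blind scoring and identical filaments, this is more likely to compress a difference than create one. Showing the full curves will reveal where the groups separate.

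The figure to report is the between-group difference of −15 area units, about 33% below vehicle, rather than the within-group fall of 20. The 95% confidence interval should come from a regression of final area on treatment and baseline area, with one value per mouse and seven residual degrees of freedom. With equal baseline means, it is approximately −15 ± 1.5 times the residual standard deviation, so its limits require the individual data. The result can be described as reduced hind paw mechanical responsiveness in aged females two days after the course.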